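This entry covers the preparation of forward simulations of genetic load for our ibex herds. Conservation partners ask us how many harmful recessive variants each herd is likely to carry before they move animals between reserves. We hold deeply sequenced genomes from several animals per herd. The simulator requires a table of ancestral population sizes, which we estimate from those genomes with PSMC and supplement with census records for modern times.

1. Fit every animal under all three `-p` settings: `"4+25*2+4+6"` (unsplit), `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. Splitting the first interval cures false recent peaks in some genomes and causes them in others, so never omit the unsplit fit.
2. Pick each animal's fit with the least extreme one-interval spikes, without penalizing wider rises. A herd-wide setting could feed the simulator a fictitious boom and distort the predicted load.
3. Export sizes only from those fits, recording the settings. Flag any spike common to all three as unresolved, because persistence does not establish growth.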